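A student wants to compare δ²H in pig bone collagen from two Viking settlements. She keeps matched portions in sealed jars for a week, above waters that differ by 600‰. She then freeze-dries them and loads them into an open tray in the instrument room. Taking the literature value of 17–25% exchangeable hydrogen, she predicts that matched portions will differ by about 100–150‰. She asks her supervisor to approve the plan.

Question 1. When would that literature range be a poor starting point?

It is a poor guide when collagen is equilibrated online, in an evacuated autosampler at 60°C for two hours, and analysed without air exposure. About 6% is then typical. The higher figures come mostly from offline work and may include re-adsorbed moisture, although that explanation is unconfirmed.

Question 2. Should the supervisor ask for a different prediction?

No. The jars and open tray make this an offline procedure, so she has drawn on broadly matching methods. Multiplying 600‰ by 0.17–0.25 gives 102–150‰. Because findings vary among laboratories, she should check the prediction on her earliest pairs.

Question 3. How should she process the measurements?

She should follow the ordinary calculation, finding each pig's fraction as f = pair difference / (600α) and stating the fractionation factor α. For either portion, δexchangeable = α(δwater + 1000) − 1000, and δnon-exchangeable = (δtotal − f × δexchangeable) / (1 − f). Provided her standards pass, she can then compare the settlements.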